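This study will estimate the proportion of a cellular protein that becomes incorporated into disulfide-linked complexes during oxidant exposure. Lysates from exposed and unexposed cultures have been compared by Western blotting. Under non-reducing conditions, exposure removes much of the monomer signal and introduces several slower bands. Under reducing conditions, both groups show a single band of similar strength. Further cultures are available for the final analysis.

Scoring the missing monomer as complex could turn a minor species into an apparent majority. Reversible oxidation can conceal monomer from an antibody, so most of the protein may never have changed size. Within-lane ratios omit that pool too. Recovery in reduced lysate cannot resolve this, because reduction both exposes monomer and dismantles complexes. The primary measurement will therefore be a diagonal gel, in which reduction follows separation.

1. Free thiols will be blocked before lysis with 100 mM N-ethylmaleimide (NEM) for five minutes.
2. Exposed and unexposed lysates, mixed with ladder to trace the diagonal, will be run slowly in duplicate non-reducing lanes. One lane of each will be blotted directly to obtain L, the fractional loss of monomer signal.
3. The remaining lanes will be excised and incubated in dithiothreitol, initially 500 mM at 65 °C for 15 minutes. The concentration will be titrated to a recovery plateau, since incomplete reduction could leave monomer concealed.
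4. Each strip will be laid across a second gel, overlaid with reducing buffer, run, and blotted.
5. The diagonal monomer spot, D, and the sum of spots at that height originating from larger species, C, will be measured unsaturated on a common scale.

The reported complex fraction will be C/(C + D). Subtracting it from L will roughly estimate concealed monomer, assuming that unexposed protein was fully detectable monomer.

Controls will confirm that total target in reduced lysates is unchanged and that dimeric peroxiredoxin 1 falls below the diagonal. Reduced samples made with and without NEM will show whether blocking itself impairs detection.

Estimates will be described as semiquantitative because large complexes may enter gels poorly. Masking is inferred from qualitative work on a single protein, so comparing L with the complex fraction will test its relevance here. If the diagonal gel fails, we will report only reductant-reversible loss of monomer immunoreactivity and the appearance of larger species.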